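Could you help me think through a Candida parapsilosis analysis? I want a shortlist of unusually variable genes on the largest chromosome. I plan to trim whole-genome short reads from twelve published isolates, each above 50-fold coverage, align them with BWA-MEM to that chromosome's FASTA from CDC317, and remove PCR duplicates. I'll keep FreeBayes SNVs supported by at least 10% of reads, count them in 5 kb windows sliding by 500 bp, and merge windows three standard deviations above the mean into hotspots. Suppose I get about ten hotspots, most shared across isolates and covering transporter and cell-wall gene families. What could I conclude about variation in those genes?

Let's follow the reads. We sequence the whole genome but give BWA-MEM only one chromosome, so roughly three quarters of our reads have no correct destination. Most stay unmapped, but those from related genes on other chromosomes can land on their nearest relative here. Their mapping quality can even be high, because the better match is missing.

Is that enough to matter? One equally covered paralogue could supply up to half the reads at a locus, well above our 10% threshold. At 95% identity, it contributes roughly 50 apparent SNVs per aligned kilobase, which would swamp the low natural diversity of C. parapsilosis. Duplicate removal and deeper coverage won't help. We would expect these false hotspots to recur across isolates and sit in multigene families, just as in the proposed result.

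So we can't yet conclude that these genes are unusually variable. Many of the hotspots probably reflect differences between paralogues, although some may be real. We should realign to the complete CDC317 genome, including mitochondrial DNA, filter ambiguous mappings, and only then extract our chromosome and recount. We can shortlist hotspots that survive with normal depth, allele fractions near 50% or 100%, and genotypes that differ among isolates.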